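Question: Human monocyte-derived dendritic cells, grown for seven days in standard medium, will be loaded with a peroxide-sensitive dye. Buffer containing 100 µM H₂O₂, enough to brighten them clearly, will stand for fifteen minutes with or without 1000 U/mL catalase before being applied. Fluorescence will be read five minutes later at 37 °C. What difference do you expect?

Model answer: An outside scavenger is being used to predict an inside signal, which can mislead when cells have days to adjust their own output. Dendritic cells differentiated throughout in catalase can end up with a higher oxidant signal, probably because they produce more.

These cells, however, develop without the enzyme and meet it for only five minutes. The peroxide at issue comes from a bottle, and this much catalase converts essentially all of it to water and oxygen before it reaches them. One sample therefore receives a peroxide challenge and the other does not. Expect cells given peroxide alone to brighten, and those given the catalase-treated buffer to stay near baseline.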